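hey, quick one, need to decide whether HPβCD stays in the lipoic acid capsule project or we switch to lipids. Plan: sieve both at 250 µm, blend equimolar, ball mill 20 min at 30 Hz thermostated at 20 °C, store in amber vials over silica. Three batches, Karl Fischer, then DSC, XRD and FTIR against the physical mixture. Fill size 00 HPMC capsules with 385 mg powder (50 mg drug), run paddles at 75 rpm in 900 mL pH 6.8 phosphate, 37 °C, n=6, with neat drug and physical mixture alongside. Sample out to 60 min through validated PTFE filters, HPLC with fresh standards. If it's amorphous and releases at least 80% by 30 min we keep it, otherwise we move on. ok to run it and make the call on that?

Your fill weight works out, since an equimolar blend with typical HPβCD is roughly 13% drug, or about 50 mg in 385 mg. Amber vials, silica and Karl Fischer cover light and moisture, while validated filters and fresh standards cover the obvious analytical losses. HPMC shells can open slowly, but your comparators would reveal that.

What isn't established is that 50 mg of intact lipoic acid comes out of the mill. It melts at roughly 60 °C, and its strained disulfide ring can open and polymerize under heat or mechanical stress. Thermostating helps but doesn't eliminate local impact effects, and softened drug can also stick to the jar. Polymer could lose the melting peak and diffraction pattern just as a complex would, while FTIR reports poorly on disulfides. Low HPLC release would then look like a failure of HPβCD when the milling was responsible, and a pass at 80% could conceal appreciable loss.

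The drug that survives then meets a very forgiving medium. With a pKa near 4.8, it's about 99% ionized at pH 6.8, and the full dose gives only about 0.056 mg/mL. Neat drug may well clear your threshold unaided. You're running the right comparators, but your decision rule ignores them, so you could keep a cyclodextrin that adds nothing but bulk.

I wouldn't make the call on that rule yet. I'm fairly sure the test risks an easy pass, and less sure how much polymer will form, so I'd make two changes. First, assay each milled batch for intact lipoic acid against the unmilled blend, using a nonreducing extraction so polymer isn't counted as recovered drug. If recovery is below roughly 95%, fix the processing before judging the excipient. Second, base the decision on dissolution at about pH 1.2, where the drug is un-ionized, and keep HPβCD only if it clearly beats neat drug, using the physical mixture to show whether milling is worth doing.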